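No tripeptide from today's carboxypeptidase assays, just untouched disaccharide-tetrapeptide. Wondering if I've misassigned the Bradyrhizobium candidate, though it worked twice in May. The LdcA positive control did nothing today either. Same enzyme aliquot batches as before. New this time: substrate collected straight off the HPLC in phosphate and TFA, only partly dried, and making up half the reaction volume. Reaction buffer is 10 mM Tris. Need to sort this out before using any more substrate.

Your new substrate has most likely acidified the reactions. Partial drying leaves TFA behind and concentrates the phosphate, and at half the reaction volume that will easily overwhelm 10 mM Tris. With LdcA also failing, today's result says nothing against your Bradyrhizobium assignment.

Spot a microliter or two of a leftover reaction on pH paper. You want about 7.5 to 8. If it's acidic, you can probably recover the uncut substrate from those tubes, but add fresh enzyme after neutralizing, as the first lot may have denatured.

For the stock, the cleanest fix is to desalt on C18, or by HPLC in dilute formic acid and acetonitrile, then dry completely and redissolve in water. Keep the flow-through, because small muropeptides bind weakly. Drying alone won't remove phosphate. The quicker option is to dry a portion and neutralize it with dilute NaOH, taking care not to overshoot, since alkali damages muropeptides. Either way, use 50 to 100 mM Tris and keep the substrate to about a tenth or a fifth of the volume.

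Run one small LdcA reaction first, with May's substrate in parallel if any remains. If only the old substrate works at the correct pH, suspect residual salt or solvent and desalt. If neither works, try fresh enzyme and buffer. Once LdcA cuts, retest your candidate.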